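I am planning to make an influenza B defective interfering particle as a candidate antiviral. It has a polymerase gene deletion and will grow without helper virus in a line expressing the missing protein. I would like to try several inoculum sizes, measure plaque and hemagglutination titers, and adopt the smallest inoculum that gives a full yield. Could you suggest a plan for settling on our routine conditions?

Let antiviral activity settle it, because a full yield can conceal a weak product. Influenza A DI244, grown in PB2-supplying MDCK cells at 0.0001 plaque-forming units per cell, reaches normal titers yet has much less defective RNA and suppresses virus over tenfold less than material made at 0.01. That finding covers one challenge strain in culture, so you need to test your influenza B system directly.

Make batches at multiplicities of 0.1, 0.01, 0.001 and 0.0001. Harvest each at its own plaque titer peak, as titers fall afterward.

Give non-complementing cells 125 μL of batch per million cells, and give control cells medium alone. Add standard influenza B virus at a multiplicity of 0.01. Keeping this challenge low is essential, since a multiplicity of 10 masks batch differences. After 24 hours, count the released virus by plaque assay on non-complementing cells.

Do not substitute an RNA measurement, because batches with similar defective RNA levels can differ in potency. Use 0.01 for production in the meantime, then adopt whichever condition leaves the least virus.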